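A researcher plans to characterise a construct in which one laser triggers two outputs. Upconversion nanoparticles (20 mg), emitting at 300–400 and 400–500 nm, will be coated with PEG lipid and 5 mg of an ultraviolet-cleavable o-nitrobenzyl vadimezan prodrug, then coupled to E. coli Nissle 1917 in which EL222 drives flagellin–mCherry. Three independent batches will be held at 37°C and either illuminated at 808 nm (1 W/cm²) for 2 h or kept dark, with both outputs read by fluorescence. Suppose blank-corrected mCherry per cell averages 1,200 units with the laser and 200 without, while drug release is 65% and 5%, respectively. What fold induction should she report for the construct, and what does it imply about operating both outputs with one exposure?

The particles convert 808 nm light into two bands. Ultraviolet emission cleaves the o-nitrobenzyl group to release vadimezan, while blue emission activates EL222, which switches on flagellin–mCherry expression.

The prodrug could deprive the bacteria of light if it absorbed strongly near 450 nm, where EL222 responds, but o-nitrobenzyl groups absorb mainly in the ultraviolet. Moreover, both the lit and dark samples carry the coating, so any shading or other effect on the bacteria is already included in the measurement. The number wanted is the performance of this complete construct, and it needs no correction for what a prodrug-free version might do.

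She should report **sixfold induction** of mCherry (1,200/200), with the variation across the three batches. Drug release rises from 5% to 65%, which is 13-fold, or 60 percentage points. A single two-hour exposure at 1 W/cm² therefore operates both outputs under these conditions, with dark expression at about one sixth of the illuminated level and little drug leakage.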